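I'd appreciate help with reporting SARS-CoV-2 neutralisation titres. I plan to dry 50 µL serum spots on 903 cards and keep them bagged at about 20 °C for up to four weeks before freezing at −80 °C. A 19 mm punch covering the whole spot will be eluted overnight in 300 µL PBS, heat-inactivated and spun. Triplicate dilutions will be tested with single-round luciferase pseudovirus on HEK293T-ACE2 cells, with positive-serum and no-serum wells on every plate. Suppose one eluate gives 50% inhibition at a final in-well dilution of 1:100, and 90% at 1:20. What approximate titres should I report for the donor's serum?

The conversion depends on how much serum the eluate represents. Your punch takes the whole 50 µL spot, and its water has evaporated, so eluting in 300 µL gives a nominal sixfold dilution. There is no haematocrit correction because you spotted serum. Liquid left in the paper reduces the volume you collect, but not its concentration once elution has equilibrated. Your dilutions are already final in-well values, so adding virus needs no further factor.

Incomplete recovery or loss of activity during storage would make the titres read low. You would have to lose about half the activity to move them by one twofold step. IgG is generally stable on dry 903 paper for a few weeks at 20 °C and elutes well overnight, so I would expect a smaller loss, provided that the spots are fully dry and bagged with desiccant.

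Material from the card could also lower luciferase output and mimic neutralisation, which your no-serum wells would not reveal. However, 903 is untreated cellulose without lysis chemicals, and the spun eluate makes up only 1% of the well at the 50% endpoint and 5% at the 90% endpoint. Substantial interference is unlikely at those levels.

I would report an NT50 of approximately 1:600 and an NT90 of approximately 1:120, from 100 × 6 and 20 × 6. Describe them as serum-equivalent pseudovirus neutralisation titres from dried serum spots, and state that they include the sixfold elution factor and assume complete recovery. Apply the same factor to the assay's lower reporting limit.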